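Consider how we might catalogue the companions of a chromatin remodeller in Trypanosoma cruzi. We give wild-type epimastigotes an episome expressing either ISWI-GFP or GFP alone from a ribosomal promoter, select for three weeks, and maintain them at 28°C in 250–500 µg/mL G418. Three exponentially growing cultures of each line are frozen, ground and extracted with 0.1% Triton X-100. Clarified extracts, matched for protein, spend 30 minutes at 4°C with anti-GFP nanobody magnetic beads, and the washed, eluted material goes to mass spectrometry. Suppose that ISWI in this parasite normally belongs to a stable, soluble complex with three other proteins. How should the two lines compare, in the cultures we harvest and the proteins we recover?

Let's follow ISWI-GFP from the episome. It is translated, enters the nucleus and competes with native ISWI for three partners. Could the extra remodeller make the cells abnormal? To change our catalogue, it would have to disrupt assembly or deplete those partners, and slightly slower growth would do neither. Native ISWI remains, selection favours tolerable expression, and both lines experience G418. We harvest exponentially growing epimastigotes, so they never need to differentiate. Serious distortion is unlikely.

Where else can the bait go? Surplus copies may remain unpartnered or be degraded, while some partners stay with untagged ISWI. That lowers partner recovery per bait molecule, but we would need very little incorporation, or beads swamped by free bait, to lose identification. Weeks of growth give the fusion ample opportunity to join newly made complexes.

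Next, grinding opens the frozen nuclei, and clarification leaves some chromatin-bound ISWI in the pellet. Our complex is soluble and stable, though, so plenty should stay in the supernatant and survive mild Triton, 30 cold minutes on beads and washing. Elution and digestion then deliver its peptides to the spectrometer, along with sticky background proteins that the GFP control also captures.

We should therefore harvest broadly similar cultures, with comparable growth and morphology, and with ISWI-GFP nuclear and free GFP diffuse. ISWI and its three partners should be strongly enriched across the three ISWI-GFP preparations, probably with bait in excess, and absent or near background in the controls. GFP and common contaminants should appear in both.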